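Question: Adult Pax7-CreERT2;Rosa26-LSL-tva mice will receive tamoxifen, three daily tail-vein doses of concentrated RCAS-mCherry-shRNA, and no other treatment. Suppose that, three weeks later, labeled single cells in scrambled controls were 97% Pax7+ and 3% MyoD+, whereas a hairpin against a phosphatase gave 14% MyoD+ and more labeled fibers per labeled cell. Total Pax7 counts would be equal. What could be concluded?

Model answer: A method is being credited with results in cells that it ordinarily disfavors. A bias need not exclude those cells, so the results can be real, although the cells reached may be atypical. Since RCAS prefers dividing cells, one might argue that everything labeled was already activated, and so throw away a valid phenotype. That would not explain the difference between hairpins.

Repeated intravenous dosing can transduce enough satellite cells for this test without injury, perhaps because avian retroviruses are not wholly dependent on mitosis. These controls would meet the resting benchmarks of over 95% Pax7+ and under 5% MyoD+. The added MyoD and fiber labeling would therefore support a role for the phosphatase in maintaining quiescence, in the labeled cells only. Total Pax7 counts can stay level despite activation.

Laboratories have had uneven success, so verify labeling against injected mice lacking TVA, and report the fraction of Pax7+ cells reached. Before claiming that cells were resting when infected, give EdU during dosing and compare its uptake in labeled and unlabeled satellite cells.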